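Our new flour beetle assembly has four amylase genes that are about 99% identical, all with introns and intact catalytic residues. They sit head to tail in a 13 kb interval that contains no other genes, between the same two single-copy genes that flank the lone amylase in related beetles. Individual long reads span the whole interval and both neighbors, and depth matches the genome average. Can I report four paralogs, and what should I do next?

Yes, report four tandem paralogs. Near-identical genes can mislead when each belongs to a separate copy of a large integrated virus, in which case long stretches of neighboring DNA repeat with them. Your entire array occupies 13 kb between conserved, single-copy beetle genes, so the repeated unit is just the amylase and its spacer. The spanning reads also establish that all four share one haplotype.

Go ahead and align the coding sequences with those of the relatives, build a gene tree and reconcile it with the species tree. Date the duplications cautiously, since gene conversion can keep tandem copies alike.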